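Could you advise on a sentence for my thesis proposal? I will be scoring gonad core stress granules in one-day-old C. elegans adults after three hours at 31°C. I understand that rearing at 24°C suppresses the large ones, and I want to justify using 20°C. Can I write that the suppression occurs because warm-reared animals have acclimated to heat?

No, that wording turns a possible cause into a fact. Worms grown at 24°C may acclimate, but they also experience a rise of only seven degrees instead of eleven, which could just be too mild a trigger.

You can be firm about the effect itself. Large core granules appear in around nine-tenths of animals reared at 20°C and less than a tenth of those reared at 24°C. The loss shows with both endogenously tagged TIAR-1::GFP and CGH-1 staining of untagged worms. Somatic hsp-16.2 induction remains normal and oocyte granules can still appear, so a general inability to detect heat is less likely than something particular to the core.

Your design is justified on either explanation. Keep all groups at 20°C from hatching, include unheated controls, image as soon as the shock ends, and score cores apart from oocytes.

For the proposal, write: "Animals will be reared at 20°C from hatching, because rearing at 24°C nearly abolishes large core granules after this shock, possibly through acclimation or the smaller temperature increase."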